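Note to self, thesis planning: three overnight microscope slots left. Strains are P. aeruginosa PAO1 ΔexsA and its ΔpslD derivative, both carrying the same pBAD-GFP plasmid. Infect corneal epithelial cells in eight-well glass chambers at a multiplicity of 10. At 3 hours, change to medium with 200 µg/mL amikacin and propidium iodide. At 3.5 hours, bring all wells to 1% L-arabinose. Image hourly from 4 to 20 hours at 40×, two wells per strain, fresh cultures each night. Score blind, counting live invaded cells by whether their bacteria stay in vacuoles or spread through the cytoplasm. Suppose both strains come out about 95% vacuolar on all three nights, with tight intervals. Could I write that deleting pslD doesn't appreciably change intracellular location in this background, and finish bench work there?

My worry would be that the assay pushes both strains toward the same score. Too little amikacin would let extracellular bacteria grow and reinvade, while too much could reach intracellular ones and silence them. At 200 µg/mL overnight, some uptake is plausible, but it enters mainly by endocytosis, so it should hit vacuolar bacteria first. That works against a 95% vacuolar result. Weak induction could also hide a population, but 1% arabinose is generous, and if it lights up bacteria inside vacuoles, I have little reason to think cytoplasmic ones stay dark.

What about timing and dose? A short movie would miss late escape, while a long or heavy infection could kill cells with cytoplasmic bacteria and remove them from my live count. But both strains lack ExsA, so type III toxicity is off, and a multiplicity of 10 is moderate. Hourly frames to 20 hours should also catch cytoplasmic spread before a cell turns propidium iodide positive.

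Is 95% a ceiling problem? It leaves almost no room to see the deletion increase vacuolar residence, but plenty to see bacteria shift into the cytoplasm, which is the only large change possible in this background. It would matter if I claimed something about wild type, and I don't. Likewise, Psl might affect attachment or survival, but my claim concerns location among invaded cells.

Finally, pooling many cells can make intervals misleadingly tight. Here, though, three fresh cultures scored blind would each give the same answer, so the agreement doesn't depend on pooling.

So yes, with that result I'd be confident in finishing bench work. I'll report the difference between strains with its interval across the three nights, and write that deleting pslD did not appreciably change vacuolar versus cytoplasmic location in the ΔexsA background, in live invaded corneal epithelial cells from 4 to 20 hours.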